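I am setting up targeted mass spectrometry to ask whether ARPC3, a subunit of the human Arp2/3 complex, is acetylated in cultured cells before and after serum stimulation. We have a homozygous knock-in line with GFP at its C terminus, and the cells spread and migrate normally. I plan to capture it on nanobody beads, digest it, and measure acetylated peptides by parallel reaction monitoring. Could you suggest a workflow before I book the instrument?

A quick run on that line could report little or no acetylation on a subunit that is normally acetylated. A terminal tag can suppress modification inside the cell, and a mass spectrometer cannot detect an acetyl group that was never added. Normal migration and assembly do not exclude this, and a shorter tag may not cure it. Your most important change is to measure untagged ARPC3, recovered through another subunit.

1. Return to the parental line and tag a stable partner, such as ARP3. Check that the fusion recovers ARPC3 efficiently and migrates away from it. If you can afford only one preparation, use this line.
2. Purify under native conditions before and after stimulation, using washes that leave the complex intact.
3. Silver-stain part of each eluate. Check the separation of ARPC3 from the similarly sized ARPC4 on the gel itself.
4. Excise the native ARPC3 band from a parallel gel, digest it, confirm its identity, and select acetylated peptides to monitor.
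5. Divide each acetylated peptide's signal by the amount of ARPC3 recovered, estimated from several of its unmodified peptides. Compare that ratio between conditions. Finding no acetylation on the tagged bait is inconclusive.
6. Blot the remaining eluate with two independent anti-acetyl-lysine antibodies if you can. Do not assume that your mapped sites account for everything they detect.
7. Before using ARPC3-GFP for further acetylation work, compare its normalized signals with those of the untagged subunit.

That last check matters because the evidence is narrow. It comes from unquantified blots of yeast Shs1, whose acetylation is much easier to detect when it is recovered untagged through Cdc11. ARPC3 may tolerate GFP, and a partner's tag could have effects of its own. If no partner makes a good bait, capture the protein from parental cells with an antibody against native ARPC3.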